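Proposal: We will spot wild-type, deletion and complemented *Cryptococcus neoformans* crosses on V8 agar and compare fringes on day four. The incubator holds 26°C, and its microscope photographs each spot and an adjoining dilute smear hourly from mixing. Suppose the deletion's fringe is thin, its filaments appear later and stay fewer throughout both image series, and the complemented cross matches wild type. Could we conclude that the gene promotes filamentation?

Review: The usual objection, a stray second mutation, would be answered by the complemented cross.

More interesting is that a triggered response is graded days after it starts, when an early excess could have come and gone. In fly larvae, blocking the trafficking protein dynamin fills the gut with fat within hours, yet little remains a day later. Similarly, a *Cryptococcus* cross lacking a repressor can filament by about 8 hours and still finish with a thin fringe. Labs differ on this, so a claim resting on the fringe alone needs checking.

That reversal, however, requires an early lead, and your supposed images exclude one. Direction is judged from onset and from sparse interior cells, and both would agree with the fringe. Score the spots as proposed and, given that result, conclude that the gene promotes filamentation.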